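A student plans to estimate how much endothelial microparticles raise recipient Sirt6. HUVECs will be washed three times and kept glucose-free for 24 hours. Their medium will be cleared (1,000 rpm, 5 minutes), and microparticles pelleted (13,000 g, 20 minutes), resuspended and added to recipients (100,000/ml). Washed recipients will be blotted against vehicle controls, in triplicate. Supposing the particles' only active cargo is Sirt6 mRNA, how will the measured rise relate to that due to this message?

The blot measures total Sirt6 protein, so the increase over vehicle will reflect the delivered message unless something else in the preparation adds Sirt6 or induces it. Under the stated assumption, no other particle cargo does so.

The remaining candidate is carryover from the starved donor culture, since glucose deprivation can itself raise Sirt6. However, the recipients are never starved. The donors were washed before collection, and pelleting leaves almost all the conditioned medium and its soluble factors behind. If, roughly, 10 µl remained with the pellet and ended up in 2 ml of recipient medium, it would be diluted 200-fold and would lower glucose by only 0.5%, far too little to cause a starvation response. Washing the recipients then removes unbound material before lysis, while the vehicle control accounts for their baseline Sirt6 and handling.

The measured rise over vehicle, normalized for loading, should therefore approximately equal the rise due to the transferred Sirt6 mRNA, within the precision of triplicate blots.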